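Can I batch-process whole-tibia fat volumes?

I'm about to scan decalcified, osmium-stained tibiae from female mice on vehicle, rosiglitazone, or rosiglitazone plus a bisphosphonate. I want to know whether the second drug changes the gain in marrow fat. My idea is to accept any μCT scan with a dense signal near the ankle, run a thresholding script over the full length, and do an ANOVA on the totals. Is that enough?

Check each proximal cortex first, and use only intact bones for your main proximal and total results. The wall there is sometimes ruptured, and those tibiae read low on both measures. They can fail to show even a strong drug response, so including them could easily bury the smaller difference between your two treated groups. Your ankle check would pass them, because their distal fat shows no detectable loss.

Have someone rename the files. Set the contrast for the dim cortex, scroll through the upper shaft in cross-section, and flag any break in the wall. Don't flag normal vessel openings or bones that simply have little stain. Do this even if the samples are fresh and have never left the building.

After unblinding, see how the flags fall across groups, batches, storage and transport. Make your script split the volume at the tibia-fibula junction, and compare flagged with unflagged bones within treatment for both parts. Keep the flagged distal values if they match.

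If nothing is flagged, run your ANOVA as planned. Otherwise run it on intact bones, give n per region, and put the all-bones version next to it.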